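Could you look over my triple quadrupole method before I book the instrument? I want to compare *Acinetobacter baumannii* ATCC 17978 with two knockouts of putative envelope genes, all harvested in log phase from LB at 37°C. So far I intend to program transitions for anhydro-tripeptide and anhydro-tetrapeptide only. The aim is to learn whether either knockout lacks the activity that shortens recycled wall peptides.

Add transitions for UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide before you inject anything. A targeted run records only what you program, and your two analytes cannot safely answer the question. Tetrapeptide fragments rise when the trimming carboxypeptidase ElsL is gone, but they also rise, while tripeptide fragments fall, when the cross-linking transpeptidase LdtAb is gone. That second effect most likely reflects a change in the wall supplying the fragments.

I would work in this order:

1. Confirm that the method detects the pentapeptide precursor in wild-type extract.
2. Measure all four compounds from each extract.
3. Sort the knockouts by the tetrapeptide precursor. Losing ElsL makes it plentiful and lowers the pentapeptide, whereas it stays below detection in wild type and after losing LdtAb alone.

For a knockout that accumulates it, go on to an *ampG* deletion to block import and a carboxypeptidase assay with purified protein. For one with the fragment shift only, make no assignment until you have checked muramidase-digested sacculi from overnight cultures for missing 3-3 cross-links and tripeptide stems.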